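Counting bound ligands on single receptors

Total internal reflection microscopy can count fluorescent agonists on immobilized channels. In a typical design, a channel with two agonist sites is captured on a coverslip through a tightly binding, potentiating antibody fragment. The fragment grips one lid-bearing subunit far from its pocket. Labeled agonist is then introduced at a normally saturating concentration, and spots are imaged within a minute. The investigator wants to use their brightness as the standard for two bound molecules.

Each spot's brightness comes from the agonists that managed to enter their pockets before imaging. In this design, capture exposes the channel to a potentiator while both pockets are vacant. By favoring the activated shape, the fragment may tilt the subunit it holds and lower that subunit's lid over nothing. An epitope remote from the entrance is no protection. The supposed two-ligand standard could therefore contain one ligand, inflating later counts by up to twofold.

Begin by listing every subunit the fragment touches, however slightly, and identifying the lid each carries. Predict poor filling at those sites and normal filling elsewhere. Then prepare a second chamber in which channels meet labeled agonist before capture and remain in it throughout. Record incubation times, use identical illumination, and calibrate both chambers against single fluorophores.

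A deficit confined to the capture-first chamber supports kinetic exclusion, and the preloaded channels are then the better standard. A deficit in both suggests competition, negative cooperativity or incomplete labeling. The mechanism has only narrow structural support, and it becomes less likely if incubation reaches equilibrium.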